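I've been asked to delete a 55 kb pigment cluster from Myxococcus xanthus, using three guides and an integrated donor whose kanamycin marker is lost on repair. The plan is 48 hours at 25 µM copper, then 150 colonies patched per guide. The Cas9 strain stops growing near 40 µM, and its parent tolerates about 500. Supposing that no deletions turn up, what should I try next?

All three verdicts would rest on one mild input, and below its threshold a working system looks just like a broken one. In electron microscopy, gold labelling that outlines bacteria nicely leaves their tiny vesicles indistinct, probably because they collect too little metal. My guides could be similarly undersupplied, probably with Cas9, and redesigning them might throw away usable constructs.

Going higher looks forbidden, but 40 µM is the limit for growth under continuous expression. This organism happens to survive five times that for a generation and recover afterwards.

So I'll pulse before replacing anything. I'll grow for 48 hours with selection and no copper, wash, and give 200 µM for four hours without kanamycin. The cells then go into soft agar without inducer for five to seven days. I'll patch about 300 colonies per guide, enough to catch a 1% frequency, and confirm sensitive ones by outside PCR and sequencing.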